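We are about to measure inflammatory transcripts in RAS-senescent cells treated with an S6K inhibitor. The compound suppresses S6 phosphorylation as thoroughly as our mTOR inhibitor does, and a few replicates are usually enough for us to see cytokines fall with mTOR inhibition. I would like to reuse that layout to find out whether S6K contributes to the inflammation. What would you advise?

A quick negative result could wrongly dismiss S6K. Depleting either S6 kinase lowers cytokines while barely affecting phospho-S6, yet LY2584702 suppresses phospho-S6 and lowers IL1A and IL1B only slightly. Matching blots therefore do not promise matching responses.

Without transcript data for your compound, plan around a 20% reduction, or 0.32 cycles. Run about 9.5(s/0.32)² + 3 vehicle–drug pairs, where s is the standard deviation of paired ΔCt differences across pilot inductions. That percentage is a judgment based on one compound in one fibroblast model, so check it in your pilot.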